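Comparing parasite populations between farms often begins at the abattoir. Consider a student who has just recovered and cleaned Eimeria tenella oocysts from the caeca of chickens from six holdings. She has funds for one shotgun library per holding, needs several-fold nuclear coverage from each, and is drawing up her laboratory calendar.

Most people would extract at once, or straight after sporulation. Either choice can spend nearly every read on other organisms. She should instead keep the oocysts in agitated 2% potassium dichromate near 21°C for about five weeks. Nuclear coverage can end up around forty times that of fresh material, probably because contaminating DNA degrades. The bulk of this rise occurs well after sporulation, and organellar DNA remains a small fraction throughout. As the optimum is poorly established, she should assay weekly aliquots by qPCR and proceed when parasite nuclear copies per nanogram flatten out.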